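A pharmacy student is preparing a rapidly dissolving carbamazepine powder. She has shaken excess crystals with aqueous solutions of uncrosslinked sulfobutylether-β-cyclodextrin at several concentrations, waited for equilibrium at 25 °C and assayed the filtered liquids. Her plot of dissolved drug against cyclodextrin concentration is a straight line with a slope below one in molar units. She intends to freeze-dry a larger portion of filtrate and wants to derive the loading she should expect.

Begin by asking where the carrier ends up. An insoluble, crosslinked nanosponge remains a separate solid. Water supplies it with very little of a poorly soluble drug, and keeping only the liquid discards loaded particles. That is when a concentrated ethanol soak, followed by collection of the solid, is worth trying. Here the cyclodextrin is uncrosslinked and in solution, so it passes through the filter with its guest. The usual aqueous preparation applies.

1. Excess crystals hold the free drug concentration at its water solubility, S. Whenever a molecule enters a cavity, more drug dissolves to replace it.

2. Assume one-to-one binding, which is consistent with her plot. If F is the free cyclodextrin concentration and K is the binding constant, the complex concentration is B = K × S × F. All concentrations are molar.

3. Total cyclodextrin is T = F + B. Substituting F = T − B and rearranging gives B = T × KS / (1 + KS).

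4. The assay measures free and bound drug together, so it reads D = S + T × KS / (1 + KS). This is her straight line, with intercept S and slope KS / (1 + KS).

5. Freeze-drying a volume V of filtrate leaves a drug mass of D × V × Md and a carrier mass of T × V × Mc. Here Md is the drug's molar mass and Mc is the average molar mass of the cyclodextrin lot.

6. Dividing cancels the volume, so percentage loading relative to carrier mass is 100 × D × Md / (T × Mc). Replacing D with D − S counts only the drug that was complexed in solution.

She should choose T within her measured range, equilibrate in water, remove the crystals and freeze-dry as planned. Assaying a weighed portion will check the prediction. Her report should state the denominator, because dividing by total powder mass gives a smaller figure.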